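Picture a trace of damaged DNA fixed to a plastic well. Purified repair enzyme acts on it readily, but crude nuclear extract does poorly, and worse as you add more, probably because other proteins bury the DNA. Decoy DNA restores activity. An enzyme's performance in clean buffer, you see, may not survive the company a real sample keeps.

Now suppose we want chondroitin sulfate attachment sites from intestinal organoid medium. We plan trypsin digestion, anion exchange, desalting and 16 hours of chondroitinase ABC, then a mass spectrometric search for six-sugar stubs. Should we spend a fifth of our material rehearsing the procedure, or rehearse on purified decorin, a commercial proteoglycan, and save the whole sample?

One rehearsal substitutes a clean material for a mixed one, and so cannot reveal anything in the mixture that impedes the enzyme. Decorin is like our purified control, and the organoid fraction like the extract. The potential troublemakers this time are nucleic acids, so adding decoy DNA would be exactly wrong. Decorin could work beautifully while undertrimmed organoid peptides escaped the search.

Rehearse on the real sample. We know from insulinoma medium that nucleic acids follow these chains through anion exchange and inhibit chondroitinase, sometimes leaving mainly eight-sugar stubs overnight. Organoids need checking, so divide your pilot in two. Give one portion benzonase, with magnesium, for two hours at 37 °C, then heat-inactivate and ultrafilter. Add chondroitinase to both, and search for stubs of six to fourteen sugars. If nuclease moves the signal toward six, treat the remaining sample that way before it meets the lyase.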